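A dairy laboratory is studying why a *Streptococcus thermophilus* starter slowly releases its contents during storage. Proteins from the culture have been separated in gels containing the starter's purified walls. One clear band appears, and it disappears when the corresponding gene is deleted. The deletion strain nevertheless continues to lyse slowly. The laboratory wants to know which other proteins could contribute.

Most people would first load more protein or try walls from another strain. Considering how the signal forms suggests a better choice.

The stain reports material remaining in the gel. Cuts therefore become visible only when they free fragments. As a rough model, suppose an enzyme makes r cuts per hour for t hours, and visible clearing takes N cuts. A band requires r × t ≥ N. Extensive cross-linking should raise N, leaving a slow enzyme below the threshold even with extra loading. Changing strains may reduce r, because the enzyme can depend on features of its own wall. The aim is thus to lower N while preserving r, which points to a less cross-linked mutant of the starter itself.

Seek one among penicillin-binding protein mutants, and accept it only if its muropeptides shift from oligomers towards monomers. Harvest at about OD600 0.3, since growing cells can have more digestible walls, then wash and autoclave.

Wall polymers can push r in either direction, and removing them sometimes takes it to zero. Consequently, strip only half the cells with trichloroacetic acid, rewash, and cast the halves separately at about 0.2% weight/volume. Prepare parental cells identically to isolate the mutation's effect.

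Load extracts and overnight supernatants, about 20 µL of the latter, from the starter and its hydrolase mutant. Make t large by renaturing for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton, or about 36 hours to compare band strengths. Stain with 1% methylene blue in 0.01% potassium hydroxide.

Because proteins migrate together, a band gives only a position. Identify candidates there by mass spectrometry from an ordinary gel, delete and complement each, and assay the purified enzyme on native and stripped starter walls in solution.

This model is plausible but unproven, with support from a single enterococcal enzyme. It also shows why blanks remain inconclusive: without refolding, r is zero on any substrate.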